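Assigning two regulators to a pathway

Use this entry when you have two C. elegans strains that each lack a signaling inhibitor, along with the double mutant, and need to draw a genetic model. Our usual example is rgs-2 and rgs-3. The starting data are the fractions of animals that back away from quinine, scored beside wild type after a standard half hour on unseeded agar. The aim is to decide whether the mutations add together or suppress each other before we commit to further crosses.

Draw the model only after following every genotype for at least 60 minutes off food. At half an hour, the singles have typically passed from poor avoidance to hypersensitivity, while the double needs 45 to 60 minutes. That lag can pass for mutual suppression and put an opposing interaction into your diagram without justification.

1. Prepare separate groups of each genotype for 10, 30, 45 and 60 minutes, with staggered transfers. Separate groups avoid carryover from earlier tests, and staggering keeps scoring windows short.
2. Include wild type at all four times, because its own avoidance weakens with food deprivation.
3. Use buffer to measure background reversals, 1 mM quinine to expose hypersensitivity, and 10 mM to expose response failure. Set each drop in the path of an advancing animal and allow four seconds from contact for a reversal.
4. Collect 40 or more animals per condition across three days. Differences will be uncertain by roughly 20 percentage points, so claims about additivity may need many more.
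5. Calculate mutant minus wild-type response for each dose and time, plot it, and test for a genotype-by-time interaction. Add later points if a curve is still climbing, since an unfinished curve understates the phenotype.
6. Compare whole curves. A double that reaches the singles' hypersensitivity late has a delayed phenotype, and its low value at 30 minutes does not establish suppression. Delay alone does not prove additivity either.
7. Select scoring times for later crosses from these plots and verify them on new animals. Attach dose and time to every phenotype, because its direction depends on them.

The working explanation is that excess signaling reduces ASH neuron output until food deprivation dampens it, which should take longer with two inhibitors missing. This account of the delay has not been tested directly, and other gene pairs need their own curves.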